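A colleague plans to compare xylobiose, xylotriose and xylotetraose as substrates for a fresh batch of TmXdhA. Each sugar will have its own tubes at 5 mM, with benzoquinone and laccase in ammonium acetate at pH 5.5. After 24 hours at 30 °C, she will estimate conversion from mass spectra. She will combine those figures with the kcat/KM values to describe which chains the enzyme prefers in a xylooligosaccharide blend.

The reaction conditions are suitable, but the most important tube is missing, because nothing here contains the blend. With these sugars together, TmXdhA consumes xylotriose and xylotetraose several times faster than xylobiose, whereas its constants imply less than a factor of two. Separate incubations will not recover that difference, however well replicated.

She should add a triplicate reaction with 5 mM of each sugar and three times the single-sugar dose of both enzymes. Her existing tubes, also in triplicate, then serve as the comparison.

The timing needs changing too. Sugars that are all used up by the next day appear equally good, so she should take aliquots at 1, 3 and 7 hours as well. Finally, peak ratios in mass spectra make conversion look higher than it is. Each sugar and acid should be quantified by calibrated hydrophilic interaction chromatography with an evaporative light scattering detector.

I recommend going ahead with these changes and reporting the preference from blend samples that still contain unreacted sugar.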